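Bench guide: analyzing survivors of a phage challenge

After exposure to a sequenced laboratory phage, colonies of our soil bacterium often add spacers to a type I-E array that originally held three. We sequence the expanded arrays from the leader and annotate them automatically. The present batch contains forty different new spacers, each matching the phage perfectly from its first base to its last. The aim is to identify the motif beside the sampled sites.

Accept these spacer calls. Short arrays sometimes lead a program to count a piece of repeat as part of each spacer, and that piece must then be reassigned before mapping. It would disagree with the phage at roughly three quarters of its positions. Forty different end-to-end matches rule out such a block, and trimming would only move the flanks out of register.

1. Keep spacers that map to a single location, because an ambiguous origin gives an ambiguous flank.
2. Count each location once, as sibling colonies may descend from one acquisition event.
3. Reverse complement the minus-strand sites, so that every target reads like its spacer.
4. Copy out the ten bases preceding and following each site. Having both sides lets you detect an array entered backward.
5. Compare each position with the phage's overall composition, since a biased genome can mimic weak enrichment. A type I motif should abut the 5′ end.
6. Report the result as an acquisition motif. The range of flanks that permits interference can differ and requires its own assay.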